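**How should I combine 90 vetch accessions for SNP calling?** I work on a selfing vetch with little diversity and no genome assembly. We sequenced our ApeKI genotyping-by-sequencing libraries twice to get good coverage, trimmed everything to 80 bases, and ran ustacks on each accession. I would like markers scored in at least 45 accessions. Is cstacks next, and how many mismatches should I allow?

**Best answer:** Allow one mismatch, but let ustacks do the merging too. Good coverage won't protect you with cstacks, which can quietly discard most shared tags and may do worse as depth rises.

Take every consensus from your 90 outputs and name it with its accession and locus number. Put them all in an artificial FASTQ with uniformly high quality scores, then run ustacks with `-m 1 -M 1`. You need `-m 1` because a single entry now stands for an entire locus. Keep clusters representing 45 or more different accessions.

Before mapping, blastn those tags against themselves and leave just one per group at 98% identity or above. If two alleles both stay in the reference, each collects its own reads and the SNP between them vanishes. Then map with Bowtie 2 and call with GATK, asking for about eight reads per genotype.

This hasn't been tested widely, and your Stacks version may behave differently. Run cstacks alongside it to see whether you recover nearly all its shared tags and gain others.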